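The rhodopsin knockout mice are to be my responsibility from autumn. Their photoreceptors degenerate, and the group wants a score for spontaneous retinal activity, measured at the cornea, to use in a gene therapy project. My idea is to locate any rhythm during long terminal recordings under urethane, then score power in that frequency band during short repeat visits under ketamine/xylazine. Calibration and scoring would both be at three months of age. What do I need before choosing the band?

My plan assumes that the band survives a change of anaesthetic. In adult rd1 mice, another degeneration strain, it doesn't. Their corneal peak is near 7-8 Hz and about 1 Hz wide under urethane, but roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. If my knockouts behave similarly, I would score the wrong band and could miss a treatment effect. I can't just apply a correction, since rd10 and P23H mouse rhythms are no slower under urethane than in isolated retina. I need a direct comparison.

First, I'll record a few three-month-old knockouts and a healthy control under each anaesthetic, in darkness, logging heartbeat and breathing. For ketamine/xylazine, I'll start from the rd1 recipe of 87.5 and 10 mg/kg intraperitoneally, leaving out diazepam, which shrinks and narrows the rd1 peak. For urethane, I'll start from 1.6 g/kg intraperitoneally.

Second, I'll average the spectra of five-second epochs and fit log power as a background plus Gaussian peaks, noting each centre and width.

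Third, I'll reject any peak that tracks heartbeat or breathing. A peak also present in the controls isn't specific to degeneration.

Fourth, if breathing obscures the region near 5 Hz in the terminal urethane sessions, I'll use ventilation on 100% oxygen with pancuronium at 0.4 mg/kg. Surgical anaesthesia and ventilation must be established before paralysis. I'll monitor heart rate and gas exchange, supplement anaesthetic at any sign of arousal, and gradually slow ventilation from 120 to 60 breaths per minute, moving the artefact to 1 Hz.

Finally, I'll compare the fits. If they agree, I can define the band from the more stable recordings. If they differ, I'll keep the datasets apart and define it under ketamine/xylazine, since that is what the repeat visits will use.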